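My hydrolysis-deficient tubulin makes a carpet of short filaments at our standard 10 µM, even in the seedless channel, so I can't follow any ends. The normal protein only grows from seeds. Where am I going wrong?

Your concentration is most likely just too high for this mutant. Without hydrolysis, small nuclei that would normally fall apart survive, much as they do with GMPCPP, so 10 µM gives many short filaments that use up the free tubulin.

- Spin the protein cold at about 100,000 g for 10 minutes just before use, then remeasure the supernatant, because stable oligomers may have survived purification or thawing.
- Try 0.25, 0.5, 1 and 2 µM on seeds, with BSA or casein to limit surface losses. You want extensions on the seeds and a nearly empty seedless channel.
- Keep the mix on ice until loading, and use a fresh chamber each time, since these filaments are hard to clear.
- Image every 10 seconds or so for 20 to 30 minutes, and expect slow growth with essentially no catastrophes.

If filaments are present from the first frame even after dilution, suspect carried-over polymer and repeat the spin after longer on ice. If they accumulate after warming, go lower still, remove any glycerol or crowding agent, or drop the temperature a few degrees.

The normal protein probably won't grow at these concentrations, so measure each over its own range, at the same temperature and in the same buffer, and compare the slopes of growth rate against concentration.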